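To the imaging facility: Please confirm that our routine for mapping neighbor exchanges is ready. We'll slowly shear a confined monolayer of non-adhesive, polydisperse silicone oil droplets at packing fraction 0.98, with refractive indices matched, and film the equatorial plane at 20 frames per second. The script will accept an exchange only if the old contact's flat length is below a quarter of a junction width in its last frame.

Optical distortion at droplet edges would be the common worry, but your index matching takes care of it.

The acceptance rule, though, requires catching a process just before its theoretical finish. Even under slow forcing, the last stage of a local change may be quick enough to fall between frames.

Your filter would discard such exchanges as tracking errors, and the emulsion would seem to rearrange less than it does. In these packings a contact can be about one junction width long in one frame and gone in the next. The mechanism is unknown, and non-adhesive droplets do it too.

Please drop the requirement that the junctions nearly touch. Identify exchanges by one pair separating and the adjacent pair making contact. Then trace many events backward, recording flat length, junction width and junction center separation. Use the start of rapid collapse as your threshold, and test it at a higher frame rate and a second shear rate.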